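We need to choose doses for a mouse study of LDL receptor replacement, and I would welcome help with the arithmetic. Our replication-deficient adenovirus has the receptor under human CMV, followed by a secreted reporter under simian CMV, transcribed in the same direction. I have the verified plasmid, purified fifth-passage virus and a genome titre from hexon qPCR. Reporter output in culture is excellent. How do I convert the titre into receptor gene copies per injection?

A hexon titre comes from counting every backbone that emerged from amplification, whether or not it kept the receptor. In your layout, many may not have. Human and simian CMV can recombine despite being only about 61% identical, and the gene between them can be nearly eliminated in three passages. The resulting virus still grows and secretes reporter, so a direct conversion could greatly overstate your dose. Assume for now that intact genomes may be a small minority.

First, map a genome in which a hybrid promoter leads straight into the reporter. Find digests that separate this from the intended genome, with one releasing the receptor gene by itself.

Second, cut DNA from your fifth-passage virus and your plasmid side by side. Unexpected bands, with a receptor band that has dimmed relative to the backbone, point to deletion.

Third, run receptor and hexon qPCR on both DNAs and calculate:

F = (receptor/hexon in virus) ÷ (receptor/hexon in plasmid).

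Receptor copies per injection then equal genome titre × injected volume × F. The number of intact genomes can be no higher than this, and may be lower.

Fourth, if F shows substantial loss, rebuild. Injecting more would also load the mice with more reporter-only particles. The change that matters is to partner human CMV with a promoter of unrelated origin, such as human EF1α, with a different polyadenylation signal on each cassette. Accept some reduction in expression, and do not try yet another CMV homologue.

If both genes must use CMV and need not reach the same cells, you could instead blend two single-gene vectors and titrate their proportions. That also avoids the theoretical integration concern attached to a human-derived promoter, should this move towards the clinic.

Finally, repeat the digests and PCR on whichever batch the mice will receive. Support for both the problem and the remedy is limited to a few vectors, so F has to be measured for yours.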